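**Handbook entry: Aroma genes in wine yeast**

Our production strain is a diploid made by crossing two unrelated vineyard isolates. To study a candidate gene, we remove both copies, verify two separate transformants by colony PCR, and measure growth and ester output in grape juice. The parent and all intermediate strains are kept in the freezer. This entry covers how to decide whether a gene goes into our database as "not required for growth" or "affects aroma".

Compare each deletion strain's whole genome with its immediate parent's before entering either label. Both transformants may have undergone loss of heterozygosity (LOH), perhaps because it let them survive, so their agreement cannot settle the matter.

1. Sequence the parent, all nulls, single-copy deletions and unrelated edits made the same way. The controls show what the procedure alone does.
2. At positions heterozygous in the parent, plot alternate reads divided by total reads along every chromosome. Stretches near 0 or 1 instead of 0.5 mark LOH that colony PCR misses.
3. Calculate copy number as 2 × window depth / median nuclear depth in 500-base windows. This distinguishes chromosome loss from LOH that leaves two copies.
4. Compare tract boundaries and haplotypes. One haplotype retained only in nulls suggests selection, although two clones can match by chance.
5. Enter "not required under these conditions" if nulls keep parental heterozygosity without other suspect changes. If all show extensive LOH, enter "viable in an altered background, essentiality unresolved". Withhold the aroma label, because thousands of newly homozygous variants could raise or lower ester output.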